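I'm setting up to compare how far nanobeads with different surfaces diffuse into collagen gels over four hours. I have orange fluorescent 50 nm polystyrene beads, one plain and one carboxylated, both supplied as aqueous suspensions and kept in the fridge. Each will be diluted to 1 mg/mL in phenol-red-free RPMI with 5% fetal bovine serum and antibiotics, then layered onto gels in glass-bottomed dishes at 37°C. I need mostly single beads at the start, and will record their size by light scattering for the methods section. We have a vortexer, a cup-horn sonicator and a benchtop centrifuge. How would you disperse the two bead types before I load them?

Both stocks are in water, where charge keeps the beads apart. RPMI will screen much of that repulsion, leaving the plain beads especially prone to sticking, while calcium could bridge the carboxylated ones. However, RPMI is fairly low in calcium, and serum proteins should quickly coat and help stabilise both types, so the order of mixing matters.

At 1 mg/mL, 50 nm polystyrene offers about 0.11 square metres of surface per millilitre, needing a few tenths of a milligram of protein for coverage. Five percent serum supplies roughly 2 mg/mL, which should suffice. Sonicating after dilution could denature that protein, and spinning risks removing different amounts of each bead, so I would break up storage clumps beforehand.

Light scattering measures intensity fluctuations from everything moving in the beam, including albumin, lipoproteins and serum vesicles. Could these pass for single beads? At low bead concentrations they might, but each bead has hundreds of times the mass of albumin, and at this loading the beads should dominate. Orange fluorescence should contribute little with the usual red laser. A few clumps will be heavily overrepresented, which makes a small, narrow reading reassuring. A protein coat should add perhaps 10 to 30 nm, so I would not mistake modest growth for aggregation.

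I would bring both stocks to room temperature, vortex them, and sonicate aliquots in closed tubes in the cooled cup horn for about two minutes in pulses. Then I would add each slowly to warm medium already containing serum, vortexing gently, and load promptly without centrifuging. My one check would be to size each preparation at loading alongside its water-diluted stock and bead-free medium, looking for a much stronger signal than the blank and a main peak only modestly above the stock. I am fairly confident this will give mostly single beads, though somewhat less sure for the plain surface than the carboxylated one.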